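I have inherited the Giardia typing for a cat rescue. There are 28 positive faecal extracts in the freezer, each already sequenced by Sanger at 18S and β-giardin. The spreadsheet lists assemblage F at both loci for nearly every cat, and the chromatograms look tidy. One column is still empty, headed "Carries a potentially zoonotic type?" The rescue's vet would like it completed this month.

These cats certainly have F, but the column asks whether they also have A or B. A PCR can amplify one member of a mixture so preferentially that the trace looks pure. Both of these assays often miss B, so their agreement cannot exclude it. For now, every F-only cat is "undetermined".

I need to run glutamate dehydrogenase (GDH) on all 28 extracts, since it can reveal B that the other two overlook. It may fail on most of them, so I will budget for A- and B-specific PCRs too. I should also confirm that our 18S fragment spans the 5′ positions distinguishing F.

Reliable A or B at any locus earns a "yes", even against two F results, although I will repeat surprises. I will write "no", meaning none detected, only where assays able to reveal both A and B in mixtures have worked. A failed GDH reaction clears nobody.

The evidence for these biases is limited, and our primers may differ, so I will test known DNA mixtures. The vet gets a minimum frequency and the number still undetermined.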